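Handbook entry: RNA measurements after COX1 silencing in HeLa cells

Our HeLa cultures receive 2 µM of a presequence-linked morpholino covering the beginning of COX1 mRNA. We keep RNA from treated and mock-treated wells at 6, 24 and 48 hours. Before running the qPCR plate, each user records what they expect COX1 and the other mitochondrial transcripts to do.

1. Predict a fast, steep, selective COX1 mRNA decline, because cells can lose this transcript although morpholinos cannot cleave it. Isolated mitochondria do not show this.
2. Check by calculating 2^(−ΔΔCt) against nuclear and untargeted mitochondrial references, since the prediction may not hold everywhere.
3. Include an internal-site morpholino, which should spare translation and RNA.
4. Treat impaired translation as a proposed cause, because ribosome inhibitors inexplicably lower, raise or spare this mRNA in different labs.
5. Measure each target and verify silencing by labeling new proteins, because RNA responses vary among transcripts.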